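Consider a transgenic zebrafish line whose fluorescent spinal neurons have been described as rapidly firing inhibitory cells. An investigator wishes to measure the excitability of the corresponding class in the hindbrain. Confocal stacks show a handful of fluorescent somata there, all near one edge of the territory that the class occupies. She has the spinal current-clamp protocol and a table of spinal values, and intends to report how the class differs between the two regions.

A quick comparison could report a regional difference within one class when the recordings actually came from two cell types. Transgenes often label subsets, and a thin, displaced population may be a different subset altogether. The mouse G42 line illustrates this. It marks fast-spiking neurons in neocortex, whereas its scattered piriform cells adapt and have roughly 450 MΩ resistance, 1 ms spikes and a 70 Hz ceiling. These figures do not transfer to fish, and sparse labeling can leave physiology unchanged, so identity must be tested.

First map the fluorescent cells against a broad driver or a stain for the class. Measure resistance with a small pulse, then choose increments by dividing the desired voltage change by that resistance. Record labeled spinal neurons under the same conditions to check technique. Most importantly, record hindbrain cells identified by the broad driver. Convert the passive, spike and firing-pattern measurements to z-scores and apply Ward's clustering. Should the line's cells form their own cluster, describe them separately, check their markers, and base the regional comparison on the broad driver.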